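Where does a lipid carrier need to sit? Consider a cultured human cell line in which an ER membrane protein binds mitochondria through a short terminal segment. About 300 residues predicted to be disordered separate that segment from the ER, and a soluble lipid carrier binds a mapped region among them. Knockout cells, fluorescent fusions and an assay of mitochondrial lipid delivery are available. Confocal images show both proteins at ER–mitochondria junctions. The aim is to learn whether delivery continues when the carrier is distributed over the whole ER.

The tempting construct lacks the mitochondrial anchor, but it leaves a long linker with a free end. In the yeast tether Ist2, the equivalent deletion causes mislocalization and apparent aggregation even under the native promoter, and a substitute anchor restores localization. If the human protein behaves similarly, reduced delivery could reflect loss of functional tether and reveal nothing about the carrier's position.

1. Build the relocation construct from the binding region alone, grafted onto the cytosolic face of a well-behaved ER resident. This is an untested strategy, so pilot several hosts and retain the simple deletion for comparison.
2. Separate the binding region from the ER membrane. Spacers of about 25 and 40 residues are reasonable starting points, since a site too near the membrane can recruit poorly.
3. To ask whether the native anchor has a special role, replace it with another mitochondrial outer membrane anchor. This should restore tethering, so it cannot serve as the relocation construct.
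4. Express each design in knockout cells, because the endogenous protein could conceal defects by dimerizing with it. Image alongside the full-length fusion, with ER and mitochondrial markers. General ER targeting should include the nuclear envelope.
5. Redesign constructs that give weak signal or stray puncta in independent clones. Choosing dimmer cells is not a dependable remedy.
6. Assess carrier recruitment separately, against a binding-site mutant that reveals the unbound background. A correctly placed scaffold may still recruit badly.
7. Measure lipid delivery with the constructs that pass, including knockout and full-length controls.

The concern rests on one yeast tether, with aggregation inferred from microscopy, and findings from other laboratories are mixed. Check your own deletion in step 4. If it spreads evenly through the ER at normal brightness and goes on to recruit the carrier, it can be used.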